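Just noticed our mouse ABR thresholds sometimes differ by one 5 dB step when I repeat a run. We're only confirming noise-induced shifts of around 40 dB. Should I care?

No. A difference of one 5 dB step is normal repeatability for mouse ABR, and it won't affect your conclusion about a 40 dB shift. Near threshold the response barely clears the noise, so a small change in background activity can move your call by one level. Even if the baseline and post-exposure readings err in opposite directions, you would still see about 30 dB.

Carry on with your protocol, keeping body temperature near 37 °C and the anesthesia, speaker position and scoring rule consistent. For a borderline trace, repeat just that level and the one below, then overlay the runs and take the lowest level with a reproducible peak. If an exposed mouse has no response at your maximum output, record that explicitly, since its shift is only a lower bound.

I'd only investigate if repeats regularly differed by more than 10 dB or always worsened through a session, in which case check temperature and electrodes first.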